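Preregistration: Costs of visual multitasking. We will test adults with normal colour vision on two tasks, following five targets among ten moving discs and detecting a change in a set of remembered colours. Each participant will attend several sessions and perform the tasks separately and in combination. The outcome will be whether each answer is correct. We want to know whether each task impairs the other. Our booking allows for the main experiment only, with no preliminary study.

Rationale. Placing tracking within the colour retention interval would harm memory but often leave tracking apparently intact, even after calibration and especially with tracking reported first. Such a result would say little about independence. We will therefore start and probe the tasks together and request one answer.

Calibration. For each participant and each task alone, we will run 50 widely spaced trials and 50 near threshold, targeting 70% correct and anticipating about 75% after practice. We will fix speed first (2–20 degrees per second), then colour count (3–7) with discs moving at that speed.

Procedure.

1. Coloured memory discs and ten black tracking discs will appear together on grey for 1.2 seconds, with white rings on five targets.
2. The rings will vanish, and the memory discs will turn white and remain still during five seconds of tracking. Objects will stay at least 2.5 degrees apart.
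3. Motion will stop and both probes will appear simultaneously. One tracking disc will be ringed, a target on half the trials. The colours will return, with one new colour on half the trials.
4. Only then will one randomly selected question appear.

Single-task blocks will use identical displays. Each participant will give 250 responses per task at each load, single and dual.

Analysis. We will fit logistic regressions with task, load and their interaction, for individuals and for the group, because averaging can hide tracking costs. Each cost will be logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. We predict losses of roughly 10 to 20 percentage points in both tasks. We will report every individual's estimates, including tracking costs that miss corrected significance thresholds.

Inference. Costs in both tasks could arise during encoding and would not prove shared storage. If both group costs are reliably positive, we will conclude that the tasks interfere mutually.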